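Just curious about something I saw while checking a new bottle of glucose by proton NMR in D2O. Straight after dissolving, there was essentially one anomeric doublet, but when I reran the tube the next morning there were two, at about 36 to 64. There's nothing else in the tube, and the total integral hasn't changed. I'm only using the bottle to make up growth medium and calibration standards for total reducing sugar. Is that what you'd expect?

Yes, that is normal mutarotation. Crystalline glucose is usually the alpha anomer, and in solution it equilibrates over several hours at room temperature to about 36% alpha and 64% beta. The original alpha doublet is near 5.2 ppm, with a coupling of about 3.8 Hz, and the new beta doublet is near 4.6 ppm, with a coupling of about 8 Hz. The total integral stays constant because one form simply converts into the other.

The bottle is fine for both uses, since the anomers interconvert in medium and during reducing sugar assays. When weighing your standards, just check whether it is anhydrous (180.16 g/mol) or the monohydrate (198.17 g/mol), as confusing them gives an error of about 10%.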